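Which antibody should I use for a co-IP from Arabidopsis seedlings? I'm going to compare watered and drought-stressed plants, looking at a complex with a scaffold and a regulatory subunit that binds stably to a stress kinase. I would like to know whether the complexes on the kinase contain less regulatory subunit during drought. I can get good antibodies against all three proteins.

Most people would precipitate the scaffold and probe for its partner, but that collects complexes whether or not they are on your kinase, and it can hide the difference you want. The known example is in human Jurkat cells. Deleting CBAP increases the TSC1 that accompanies Akt, yet pulling on TSC1, TSC2 or TBC1D7 reveals no change, perhaps because the Akt-bound share is so small. It is unsettled whether other kinases, including plant ones, behave that way, but the kinase is the place to start.

Choose an antibody that recognizes the kinase regardless of phosphorylation, and extract in a buffer that preserves binding. Check that the complex is recovered above an IgG control, and add a scaffold IP if you have enough tissue.

Blot for all three proteins. If regulatory subunit per scaffold drops while scaffold per kinase holds, the recovered complexes differ in composition. If both subunits drop together, report less binding. Answer your question from the kinase IP, even if the scaffold IP is flat.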